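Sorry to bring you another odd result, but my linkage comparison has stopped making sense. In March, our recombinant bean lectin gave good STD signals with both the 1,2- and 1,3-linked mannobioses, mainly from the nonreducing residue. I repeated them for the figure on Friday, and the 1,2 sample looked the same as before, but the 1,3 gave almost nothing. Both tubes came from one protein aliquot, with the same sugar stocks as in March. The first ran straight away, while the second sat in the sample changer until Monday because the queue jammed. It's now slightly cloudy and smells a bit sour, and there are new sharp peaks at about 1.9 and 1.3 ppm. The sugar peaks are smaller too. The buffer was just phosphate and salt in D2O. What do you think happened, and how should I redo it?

Microbes almost certainly grew over the weekend and ate your sugar. The peaks at 1.9 and 1.3 ppm fit acetate (a singlet) and lactate (a doublet), and acidification or proteolysis may also have damaged the lectin. This doesn't undermine your March result.

Discard that sample and check both sugar stocks by 1D NMR, replacing any showing those peaks. Remake both samples in clean tubes using a fresh protein aliquot and 0.22 µm filtered buffer with 0.02% sodium azide, which adds no proton signals. Keep them at 4 °C, then run them back to back with the March settings, 1,3 first, taking a 1D before and after each STD.

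If a clean 1,3 sample still gives nothing, spike in the 1,2 sugar to check that the protein in that tube is active.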